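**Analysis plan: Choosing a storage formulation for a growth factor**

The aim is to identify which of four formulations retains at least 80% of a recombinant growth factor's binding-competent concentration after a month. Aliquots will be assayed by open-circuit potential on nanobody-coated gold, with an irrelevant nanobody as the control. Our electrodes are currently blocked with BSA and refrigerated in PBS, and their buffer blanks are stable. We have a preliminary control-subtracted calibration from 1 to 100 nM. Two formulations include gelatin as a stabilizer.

The formulation decision depends on the control remaining still when it meets protein. BSA-blocked controls can rise in potential after contact with proteins that leave on rinsing, and neither buffer blanks nor retained-mass measurements will show it. Subtraction then enlarges a falling signal or shrinks a rising one. With specific responses on the order of ten millivolts, a few millivolts caused by gelatin could change which formulation passes.

1. **We will first condition the electrodes.** Following coupling in buffer with 0.1% BSA and washes in that buffer and 1× PBS, both sensing and control electrodes will be held overnight at 4 °C in 10 nM lysozyme (about 0.14 µg/mL) in 1× PBS.
2. We will wash them with 1× PBS, leave them in blank sample buffer for 15 minutes at room temperature, then rinse and take baselines in 0.001× PBS. Every sample will receive 15 minutes at physiological ionic strength before an identical rinse and reading.
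3. Before using study aliquots, we will challenge conditioned and unconditioned spare controls with the full calibration range and each formulation without growth factor. Controls must remain within blank variability. If unconditioned ones already do, conditioning can be dropped.
4. We will confirm that sensing electrodes still respond to growth factor and ignore gelatin and other unrelated proteins, since different nanobody surfaces can move in opposite directions. If lysozyme interferes, as it may with acidic proteins, we will screen other dilute protein blockers.
5. We will rebuild the calibration, plotting individual electrode shifts before subtraction. The detection threshold will lie three standard deviations past the mean of protein-exposed controls, toward binding.
6. We will calculate retention as 100 × stored concentration / initial concentration. A formulation will pass if its lower 95% confidence bound reaches 80%.

This conditioning has been tested on little beyond one surface, its mechanism is unknown, and complex samples can still disturb controls. We will therefore inspect every control trace and repeat affected measurements before selecting a formulation.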